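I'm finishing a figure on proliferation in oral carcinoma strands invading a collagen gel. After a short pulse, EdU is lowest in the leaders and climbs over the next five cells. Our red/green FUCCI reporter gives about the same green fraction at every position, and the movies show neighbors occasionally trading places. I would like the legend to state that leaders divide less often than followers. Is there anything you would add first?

Your green fraction stays level while EdU falls toward the tip. Green pools S with G2, so the front may be rich in G2 cells that replicated farther back and then advanced. Your leaders could even divide most often.

Stain for G2 (cytoplasmic cyclin B1, no phospho-histone H3) and plot G2/S by rank. Then fix immediately after EdU pulses of 15 to 120 minutes. Drift predicts a ratio rising tipward, with older, unlabeled G2 cells foremost. Not every lab finds this, so count divisions per cell-hour by position in your movies before writing the legend.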